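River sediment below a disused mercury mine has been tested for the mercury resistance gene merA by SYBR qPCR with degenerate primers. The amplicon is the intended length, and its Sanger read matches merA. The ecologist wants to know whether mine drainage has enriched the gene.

A hasty report would call these counts minimums, although they may be inflated. Fluorescence comes from merA plus any unrelated products. Those can share its band and be individually too rare for Sanger detection.

For similar lengths, merA's share of the signal is roughly f = merA reads / total filtered reads. Therefore, deep-sequence products from high, low and uncontaminated upstream sediments, and compare f × apparent copies. Library preparation shifts proportions, so this only checks sensitivity. If f is low or the downstream excess vanishes, redesign the primers and retest.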